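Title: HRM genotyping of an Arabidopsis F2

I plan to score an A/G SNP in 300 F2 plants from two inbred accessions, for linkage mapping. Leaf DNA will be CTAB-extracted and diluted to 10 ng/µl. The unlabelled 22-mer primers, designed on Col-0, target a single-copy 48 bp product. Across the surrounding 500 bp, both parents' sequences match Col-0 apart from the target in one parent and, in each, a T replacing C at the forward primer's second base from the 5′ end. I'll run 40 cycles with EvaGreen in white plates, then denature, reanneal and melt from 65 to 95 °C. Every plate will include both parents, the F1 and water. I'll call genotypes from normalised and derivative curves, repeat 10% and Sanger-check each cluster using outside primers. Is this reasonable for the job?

The first question is whether the three genotypes will melt differently enough to score. An A/G substitution exchanges an A:T pair for a G:C pair, which in a 48 bp product should separate the homozygotes by roughly one degree, comfortably within the resolution of an HRM instrument. Denaturing and reannealing also produces heteroduplexes in heterozygotes, giving an early shoulder or extra peak. The parents and F1 supply a reference for each expected shape on every plate.

The mismatch under the forward primer could suggest allele dropout, but its position and distribution argue against that. It lies at the second base from the 5′ end, leaving twenty matched bases leading to the end that the polymerase extends. Both parents carry it, so any small loss of efficiency affects both alleles equally. After the early cycles, nearly all product carries the primer's sequence at that position, so it cannot create an additional melting class.

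Two 22-mers leave only four bases between them, but that is sufficient to hold the SNP, and the parental sequences exclude neighbouring variants that might confuse the clusters. Primer dimers could approach the product in size, although they should show up in the water wells or distort the reference curves. The product is too short for convenient direct sequencing, which the outside primers already address.

Carryover of salt or polysaccharide from CTAB extraction can shift melting temperatures. However, a common extraction method and dilution to 10 ng/µl should keep those shifts small relative to the allele difference, and the repeats and sequencing provide a check on the calls. A very AT-rich product could melt near the start of the ramp, but a typical fragment of this length should melt at roughly 70 to 80 °C, and nothing stated suggests extreme composition.

The risk of systematic miscalling appears low, and it is very unlikely that the shared primer mismatch will matter. The assay is reasonable for mapping these 300 plants and should go ahead as planned.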